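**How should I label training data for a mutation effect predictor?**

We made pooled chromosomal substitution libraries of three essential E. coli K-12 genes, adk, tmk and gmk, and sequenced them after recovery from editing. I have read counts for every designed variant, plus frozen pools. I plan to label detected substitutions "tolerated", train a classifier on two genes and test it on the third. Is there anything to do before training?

**Best answer**

Grow the pools for about 15 more generations and take your labels from there. Defective variants can outlast recovery, probably by living on leftover enzyme, and each gene loses them at its own pace. Your present labels would contain unequal shares of false positives, distorting both training and testing.

Expand each pool overnight and sample generation zero. Split it into three cultures, keep OD600 at or below 0.5, and transfer roughly 1,000 edited cells per variant, allowing for the many unedited cells. Count generations by summing log2(final OD/starting OD), and sequence at 5, 10 and 15.

At similar depth per variant, plot each gene's fraction of edits below about ten reads. Assign labels at one shared time when all three curves have flattened. Fifteen generations has limited evidence behind it, so continue if any curve still climbs. Count only reads containing both the substitution and its accompanying silent edits.

Slow but viable variants can disappear too, so flag steadily declining ones and check whether excluding them changes your classifier.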